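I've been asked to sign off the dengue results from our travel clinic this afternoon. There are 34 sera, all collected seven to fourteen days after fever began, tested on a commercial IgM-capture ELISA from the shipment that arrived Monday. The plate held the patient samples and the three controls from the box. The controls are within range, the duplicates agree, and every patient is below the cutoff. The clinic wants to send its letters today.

What here shows that dengue IgM could have been detected? Some kits make their positive and cutoff controls from biotinylated IgM, which binds the plate and streptavidin-enzyme directly. Those wells develop color even if the antigen or detection antibody has failed and every infected patient reads negative. I don't know what ours contain, so the letters must wait. I'll repeat the samples with an independently confirmed, weakly positive dengue IgM serum and a negative serum on the same plate. I'll release negatives only if that known positive reads positive.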